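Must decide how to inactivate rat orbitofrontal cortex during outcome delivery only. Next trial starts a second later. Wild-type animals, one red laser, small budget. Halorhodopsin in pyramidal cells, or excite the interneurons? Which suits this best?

I'll excite the interneurons with ChrimsonR under a Dlx enhancer. It works in wild-type rats, responds well to my red laser, and silences strongly beyond the directly lit cells. Standard halorhodopsin prefers yellow light and can produce a rebound just as the next trial begins.

I'll start with about 500 nl of AAV per side, implant 200 µm fibers roughly 0.3 mm above the injections, and wait four weeks. A splitter lets one laser serve both hemispheres. Starting settings are 10 Hz, 2 ms pulses and 2 to 5 mW per tip, triggered at outcome delivery. Cortex can recover slowly, so faster trains may leave inhibition that spills into the next trial. This approach can rebound too, so I'll taper the light over the final 200 ms, finishing within the outcome period, though that may not prevent lingering inhibition. If the laser only takes TTL, I can shorten the pulses progressively instead.

Those settings may not transfer from strongly expressing mouse motor cortex. Before committing the cohort, I should record from one or two awake rats at the same expression time, testing 5 to 40 Hz. I want the lowest rate and power that give nearly complete silencing, with firing recovering well within that one second gap. I'll illuminate a random 20 to 30% of trials and include fluorophore-only controls, with shielded connectors because rats can detect red light.

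If suppression spreads too far, or I later need to silence a particular projection population, my fallback is Jaws, a red-shifted halorhodopsin. CaMKII-driven Jaws would suit the same laser, with continuous light at around 10 mW and the same taper.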